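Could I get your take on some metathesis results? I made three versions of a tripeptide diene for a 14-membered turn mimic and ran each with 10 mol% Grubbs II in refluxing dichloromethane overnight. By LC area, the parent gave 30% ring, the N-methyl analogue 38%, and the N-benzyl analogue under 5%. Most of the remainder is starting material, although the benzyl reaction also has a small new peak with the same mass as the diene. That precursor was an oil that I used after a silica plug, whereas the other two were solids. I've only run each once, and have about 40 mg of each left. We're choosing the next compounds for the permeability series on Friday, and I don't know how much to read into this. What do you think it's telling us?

I'd read this as showing that the parent and N-methyl compounds both close, while the N-benzyl hasn't had a fair test. Single runs by LC area can't distinguish 30% from 38%, and all that remaining diene suggests the catalyst is dying before it finishes.

My first suspect for the benzyl result is the oil. A silica plug can let through amines and other catalyst poisons, and a few percent matters at your loading. The second is a real conformational or steric effect that slows closure. The peak with the diene's mass is probably an alkene migration product, caused by decomposed ruthenium species, and fits either explanation. Check that it's absent from the starting material under the same LC method.

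The quickest test is three parallel reactions using about 5 mg of each diene involved: parent alone, parent plus the benzyl oil, and benzyl after a dilute acid wash and a proper column. Use one fresh catalyst stock, the same loading relative to total diene, and an internal standard, and sample at two hours and overnight. If the oil suppresses the parent's closure and purification rescues the benzyl, it was contamination. If the parent is unaffected and clean benzyl still fails, blame the substrate. Suppression without rescue suggests a persistent impurity or the substrate trapping the catalyst.

Alongside those, try 5 mg of each with second-generation Hoveyda–Grubbs in degassed dichloroethane at 60 to 70 °C and 1 to 2 mM. Add two 5 mol% portions a few hours apart, with 10 to 20 mol% benzoquinone to limit migration.

For Friday, go ahead with the parent and N-methyl series, and include benzyl if either rerun gives useful conversion. Otherwise, park it or move the benzyl to another nitrogen. These yields say nothing about permeability, so don't rank the designs on them. Before assaying, check the E/Z ratios and scavenge the ruthenium, since either could confound the comparison.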